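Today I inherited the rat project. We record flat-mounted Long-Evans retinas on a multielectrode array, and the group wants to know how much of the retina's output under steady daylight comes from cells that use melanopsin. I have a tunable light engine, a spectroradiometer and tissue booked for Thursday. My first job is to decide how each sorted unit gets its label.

If I only count units that respond to 10 s steps under synaptic blockers, I will probably get mostly M1 cells. In mice, that loses about two-thirds of candidates, probably because small melanopsin currents merely adjust synaptically driven firing. I need a second classifier while the synapses still work.

I'll design two spectra that differ for melanopsin but match for both rat cone opsins. The rat's green opsin lies close to melanopsin, so I must calculate the available contrast first. Even the low spectrum has to saturate rods.

I'll interleave ten 10 s presentations of each. A unit qualifies if the high spectrum raises firing during the final 5 s or the next 10 s (p < 0.0025), with no comparable rise in the opening half-second. Only afterwards will I add blockers and test blue steps against baseline.

Either result earns the label "putative". I mustn't demand agreement, since blockade-positive cells usually fail the spectral test.

Even mouse findings differ between labs, and rats may differ again. I'll check our rig with melanopsin-knockout mice and compare rat yields with staining.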